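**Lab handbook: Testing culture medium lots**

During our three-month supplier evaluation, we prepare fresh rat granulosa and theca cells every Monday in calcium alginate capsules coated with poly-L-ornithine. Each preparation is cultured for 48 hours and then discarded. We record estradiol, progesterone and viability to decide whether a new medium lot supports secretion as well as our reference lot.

1. Confirm capsule age. After 40-60 days implanted, calcium capsules can lose estradiol output while progesterone, gonadotropins and viability look reassuring. Calcification is suspected ahead of luteinization because strontium may prevent the loss. Evidence is sparse and varies between labs, so check long-term implants weekly through day 90. Our two-day cultures never reach that stage.
2. Split each preparation between both lots, because cell isolations vary.
3. Subtract medium blanks and normalize to cell number, so secretion is comparable.
4. Accept lots meeting the usual limits, since only short-term performance matters here.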